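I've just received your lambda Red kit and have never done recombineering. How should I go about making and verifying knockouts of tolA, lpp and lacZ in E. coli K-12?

Try lacZ first as your control, using a Lac+ strain such as MG1655. Assuming a pKD46-type helper:

1. Transform in the helper and maintain at 30°C.
2. Amplify the resistance cassette with 50-base homology extensions, digest with DpnI and purify.
3. Grow cells with 10 mM arabinose to OD600 0.5, then wash three times in ice-cold 10% glycerol, concentrating 100-fold.
4. Electroporate 100 to 300 ng (1.8 kV, 1 mm cuvette), recover for two hours in SOC and select at 37°C.
5. Restreak, confirm both junctions and gene loss by PCR, and check helper loss by ampicillin sensitivity.

Expect white lacZ colonies on X-gal/IPTG and SDS/EDTA sensitivity for tolA and lpp. Both envelope mutants are fragile, so allow extra time and pick small colonies too.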